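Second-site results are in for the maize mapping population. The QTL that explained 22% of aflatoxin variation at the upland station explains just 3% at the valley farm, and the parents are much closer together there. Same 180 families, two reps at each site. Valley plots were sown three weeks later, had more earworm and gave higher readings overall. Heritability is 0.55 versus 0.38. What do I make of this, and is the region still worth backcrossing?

I'd keep backcrossing, provisionally. This looks like a QTL by environment interaction, since the parents converged too. Earworm wounds may have bypassed silk or kernel resistance, or later sowing changed the stress during grain fill. Heat can also erase resistance in mature kernels, though this may not apply in the field. Lower heritability alone wouldn't explain the drop, although 22% is probably inflated by being the discovery estimate.

Analyse both sites together on log aflatoxin, test the interaction, and compare allele effects with and without silking date and earworm damage as covariates. A smaller effect in the same direction is encouraging. If silking date absorbs it, you may just be selecting maturity.

Make the next backcross with flanking markers while retesting at both sites, with matched sowing, inoculation, three or four reps and split plots for earworm control. If it only works without earworm, pair it with insect resistance. If the valley was hotter, inoculate both parents' intact, viable kernels at 31°C and 35°C to see whether heat closes the gap.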